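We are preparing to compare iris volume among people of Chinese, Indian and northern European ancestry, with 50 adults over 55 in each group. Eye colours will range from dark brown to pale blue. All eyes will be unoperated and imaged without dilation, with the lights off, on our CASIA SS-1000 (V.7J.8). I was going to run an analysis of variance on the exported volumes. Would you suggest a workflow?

The volume you export counts only tissue inside the software's outline, and that outline habitually excludes the iris root and often the pupil margin, however good the image. In dark-eyed older adults, the result averages 7-10% less than expert tracing. Individual losses differ so much that no single adjustment removes them, and unequal losses across groups could create or conceal a difference.

For brown eyes, work through all 128 slices. Draw the iris to where it meets the ciliary body and to the pupil's edge, place the recess at the tip of the angle, correct wandering posterior iris and anterior lens borders, and recalculate.

For pale eyes, anticipate missing tissue but confirm it. Examine both ends of the iris in every scan, and ask two readers to edit about ten of these eyes independently, including narrow and wide angles. Compare the volume they add with the gap between them. If that gap is as big as the edit, flag those volumes as uncertain. If the edit is clearly bigger and matters beside the group differences you seek, edit all the pale eyes too before running your analysis of variance.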